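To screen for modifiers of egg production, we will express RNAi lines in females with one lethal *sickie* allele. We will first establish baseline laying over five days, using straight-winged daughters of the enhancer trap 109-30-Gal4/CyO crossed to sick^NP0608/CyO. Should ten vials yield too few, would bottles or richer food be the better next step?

**Review:** This design counts an established stock as a blank background. Whatever such a stock already carries will be read as an outcome of the experiment. In cell cultures, unnoticed Mycoplasma can, by an unknown route, change how RNA breaks down after drug treatment, and the cells get the credit. Here the driver brings its own mutation, and you would blame husbandry for the missing daughters.

Specifically, 109-30-Gal4 is an insertion in *sickie* that fails to complement sick^NP0608. Expect about zero straight-winged adults rather than one third, even in bottles. Please list the driver as a *sickie* mutant chromosome and drop this cross. Cross it directly to the RNAi lines, keep it in every control, and add Gal80-restricted *sickie* knockdown if you need further sensitisation.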